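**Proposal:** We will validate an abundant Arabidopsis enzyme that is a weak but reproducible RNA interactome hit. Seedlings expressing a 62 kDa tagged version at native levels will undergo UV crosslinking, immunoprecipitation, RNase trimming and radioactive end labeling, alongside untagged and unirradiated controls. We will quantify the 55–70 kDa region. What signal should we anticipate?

**Review:** Overexpression artifacts are the standard objection, but your native expression levels answer it. I am more concerned by the fixed window, because anything rejected before examination takes the unusual true cases with it. When gut bacteria are sorted with a sugar-binding protein, discarding species undetected before sorting can similarly remove rare, real binders.

Your rare binder would be a minor form migrating outside the window, leaving you a false negative. This is only a suspicion in plants, since the precedent is a single yeast protein.

Please image entire lanes and probe that membrane for the tag, with long exposures. Pair off-size label with tag bands before calling it contamination, and normalize each species to its own unsaturated tag signal. Its presence in unirradiated samples won't establish that it existed in seedlings. Claim a subpopulation only after excluding cleavage, particularly for smaller species, by incubating lysate with and without protease inhibitors. Because counts also depend on labeling efficiency, don't describe a blank 62 kDa band as nonbinding.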